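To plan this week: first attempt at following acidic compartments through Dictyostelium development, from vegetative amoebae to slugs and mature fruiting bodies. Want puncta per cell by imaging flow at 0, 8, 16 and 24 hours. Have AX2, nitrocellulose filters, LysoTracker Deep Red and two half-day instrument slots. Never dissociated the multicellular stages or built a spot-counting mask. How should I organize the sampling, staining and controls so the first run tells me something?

I'd use the first slot as a pilot on 0 and 16 hour cells, and the second for the full series, staggering plating so all stages finish together. LysoTracker needs live cells.

Wash log-phase AX2 twice in KK2 and plate about 3 × 10^6 cells/cm² on filters over buffer-soaked pads, humid at 22 °C. Make spares and photograph each before harvesting, since timing drifts.

Dissociate in KK2 with 10 to 20 mM EDTA using about ten passes through a 23G needle, then strain at 40 µm. Treat vegetative cells identically. Resuspend in KK2, stain for 15 to 20 minutes, and run immediately at about 2 × 10^7 cells/mL. Try 50, 100 and 200 nM dye in the pilot.

Include unstained cells at each stage, a dead-cell dye, single-stain controls, and 40 mM ammonium chloride, which should collapse the puncta. Compare needled and untouched amoebae to reveal handling effects.

Collect 5,000 focused singlets, at 60x if available. In IDEAS, train the spot wizard on hand-picked low and high count cells, check 50 by eye, then freeze the mask. Record total intensity too, since neighboring puncta merge.

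At 24 hours, expect mostly spores, as stalk cells resist dissociation. Gate spores separately and check a stained, squashed fruiting body by microscopy, because dim spores may simply exclude dye.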